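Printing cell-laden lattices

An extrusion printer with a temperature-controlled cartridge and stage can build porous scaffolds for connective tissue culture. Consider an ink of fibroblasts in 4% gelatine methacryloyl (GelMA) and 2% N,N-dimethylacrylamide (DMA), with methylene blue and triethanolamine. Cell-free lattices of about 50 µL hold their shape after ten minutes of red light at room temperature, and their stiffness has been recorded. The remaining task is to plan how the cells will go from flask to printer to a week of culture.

Printing quickly and rinsing in warm medium seems gentle, but a lattice becomes solid while most of its DMA may still be unreacted. This monomer is far more toxic to warm cells than to cold ones, probably because they take it up faster, and room-temperature curing can kill half or more. The cells must therefore stay cold until the monomer has been washed out.

1. Keep DMA at about 2% or less. Bring the stage, lamp enclosure and wash medium to 4 °C.
2. Find workable printing conditions with cell-free ink, since GelMA sets on cooling. Reducing it to 3% lowers the extrusion pressure but slows curing.
3. Dissolve the GelMA warm and cool the ink as far as pipetting allows. Add freshly harvested cells and print promptly.
4. Cure at 4 °C. For 4% GelMA, begin with ten minutes at 625 nm and about 44 mW/cm². Cold slows the reaction and can make uncured ink look crosslinked, so confirm that a cell-free lattice survives an hour at 37 °C.
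5. Wash once or twice for ten minutes at 4 °C, using about 3 mL of medium per 50 µL of gel. Thick prints may need longer.
6. Replace the medium, and only then transfer to 37 °C.
7. Give every print the same chilling time. Chilling before curing stiffens some GelMA formulations, so measure the stiffness of both cold prints and room-temperature controls.
8. Assess viability and spreading in both groups on days 0, 1 and 7. An immediate stain misses delayed death, while a dip to roughly two-thirds alive on day one can be followed by recovery.

The evidence for cold protection is limited to one fibroblast line and one chemistry, and the separate contribution of cold washing is unknown. Check that your own cells tolerate the chilling period without DMA.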